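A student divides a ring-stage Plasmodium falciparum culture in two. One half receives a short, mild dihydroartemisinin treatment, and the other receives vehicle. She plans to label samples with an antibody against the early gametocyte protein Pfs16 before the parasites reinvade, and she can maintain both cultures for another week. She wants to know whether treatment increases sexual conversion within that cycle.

Question 1. Would a larger Pfs16-positive fraction settle the matter?

No. That fraction can grow after ring exposure while the number of developing gametocytes shows no increase. The drug might activate some sexual genes without development following. Scoring only cells with one nucleus may not help, since stalled asexual parasites can also have one.

Question 2. What should she measure instead?

She should count parasites that visibly become gametocytes. After washout on day 0, she blocks multiplication with N-acetylglucosamine. She reads each half's parasitaemia on day 1 and its Giemsa gametocytaemia on day 4, admitting only definite D-shaped or elongated forms. She reports gametocytaemia together with conversion, which is 100 × day-4 gametocytaemia / day-1 parasitaemia.

Question 3. What may she conclude if staining rises but these counts do not?

Induction remains unconfirmed. Later smears can reveal delayed gametocytes, and an early reporter such as gexp02 helps detect conversion followed by death. Such disagreement has been little studied, and her result would not extend to other stages, other drugs or the next cycle.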